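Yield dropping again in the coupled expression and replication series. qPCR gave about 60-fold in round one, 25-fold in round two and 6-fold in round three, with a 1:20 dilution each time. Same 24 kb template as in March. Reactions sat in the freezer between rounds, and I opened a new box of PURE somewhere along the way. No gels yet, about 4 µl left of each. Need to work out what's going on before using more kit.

My first suspect is loss of functional template, through freeze-thaw damage or shorter molecules taking over, followed by the new PURE box. qPCR counts a short amplicon whether or not the other 24 kb is intact. After 1:20 dilutions, the endpoints are about 60, 75 and 23 times the original input, so round two could just be a plateau, but round three is a real drop.

Before using any kit, I'll dilute 0.5 µl of each sample 1:100 for qPCR near the origin and at two distant sites, normalised to the stock. Then I'll run 2 µl of each, treated with RNase and proteinase K, on 0.6% agarose with SYBR Gold beside the stock. Distinct smaller bands or skewed ratios mean deletions, while a smear or loss of supercoils suggests damage. I'll also check which round first got the new box.

If the DNA looks intact, I'll run stock template in small reactions with old and new PURE, or against round one's 60-fold if the old box is gone. Poor amplification there means titrating magnesium or replacing the box.

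For the restart, I'll use verified stock and one aliquoted lot, transfer without freezing, and archive samples separately. If it's deletions in an oriC circle, I'll try 8% (w/v) dextran 200,000 in the reaction and any dialysis buffer, since crowding may limit their formation, and check it against three rounds without. If deletions persist, or it's another replication system, I'll shorten the rounds and gel-purify full-length DNA between them. Dropping to 1:10 will add some margin.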